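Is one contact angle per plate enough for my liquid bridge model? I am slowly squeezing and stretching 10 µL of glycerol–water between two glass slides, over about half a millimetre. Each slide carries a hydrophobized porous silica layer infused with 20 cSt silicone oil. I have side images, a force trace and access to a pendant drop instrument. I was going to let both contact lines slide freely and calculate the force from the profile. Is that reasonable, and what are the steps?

Yes, that is reasonable for your plates.

Free sliding becomes a poor assumption when an infused surface faces a plain hydrophobic solid. Oil carried across the bridge may wet that solid only partly and form a ridge that pins, so that end holds its radius and sweeps through a wide range of angles. Both of your slides have an infused porous layer, which retains a continuous lubricating film. Any oil that crosses simply joins the film already there, so you can proceed as planned.

1. Measure the tension γ with a pendant drop of your mixture cloaked in the same oil. The oil coats the bridge, so the clean liquid's tension would be too high.

2. Calibrate the images and extract the apparent angle θ and contact radius R at each plate. Fit the main profile and extrapolate it to the plate, leaving out the small oil meniscus at the foot.

3. Average θ over the cycle for each plate and use that as its boundary condition. Expect the angles to stay within a few degrees while the radii grow on compression and shrink on stretching.

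4. If you know the oil–gas tension γog and the oil–drop tension γod, compare your angles with cos θ = (γog − γod)/γ. This is the small-ridge balance with both oil contact angles set to zero, which is appropriate for lubricated plates.

5. Solve the Young–Laplace equation at each gap with fixed volume, those two angles and freely moving contact lines. Include gravity, since it can make the two radii differ at this size.

6. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), where R₁ and R₂ are the signed principal curvature radii at the plate attached to your sensor. A negative force is attractive.

7. Overlay the result on your force trace. At slow speeds, the stretching and compression branches should nearly coincide.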